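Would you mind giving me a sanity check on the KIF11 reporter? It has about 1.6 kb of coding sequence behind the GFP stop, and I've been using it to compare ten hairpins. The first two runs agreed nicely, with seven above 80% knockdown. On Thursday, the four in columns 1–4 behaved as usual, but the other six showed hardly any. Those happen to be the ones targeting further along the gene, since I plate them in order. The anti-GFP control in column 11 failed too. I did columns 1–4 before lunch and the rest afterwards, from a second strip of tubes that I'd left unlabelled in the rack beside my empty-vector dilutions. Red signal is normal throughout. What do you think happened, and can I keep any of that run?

My bet is that the afternoon wells got empty vector instead of hairpins, because the unlabelled strip was swapped with its neighbour. The anti-GFP control is the giveaway: it should work wherever the KIF11 hairpins bind, so its failure points to the afternoon setup. Target position just happens to follow your plating order, and two good runs argue against a reporter problem. Normal red signal suggests transfection worked, but doesn't show that the right hairpin DNA went in.

Less likely, the afternoon tubes held the right plasmids but too little of them, through a dilution or pipetting slip. If the strips survive, measure the DNA and sequence the supposed anti-GFP tube across the hairpin site, or run a digest that distinguishes it from empty vector.

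You can keep columns 1–4, provided they have a trustworthy negative control from the morning setup. If their only reference was made after lunch, treat them as supporting evidence. Exclude all the afternoon wells, noting the failed positive control, and don't average them with the earlier runs.

Repeat those six from the original stocks in labelled tubes, with anti-GFP, your negative control and one good morning hairpin, all using one reporter master mix. I'd expect the earlier results to return. If they don't, sequence the stocks. In future, put both controls in every batch you set up.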